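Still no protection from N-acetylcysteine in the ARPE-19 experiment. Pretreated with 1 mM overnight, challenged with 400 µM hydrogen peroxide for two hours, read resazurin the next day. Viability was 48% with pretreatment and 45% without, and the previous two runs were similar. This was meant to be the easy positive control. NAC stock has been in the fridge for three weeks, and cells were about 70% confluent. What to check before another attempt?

My first suspect is the stock, since NAC oxidizes in solution. I'll make it fresh and adjust it to pH 7.4. Next is dose and timing, because 1 mM is modest and washing it out removes any direct peroxide scavenging.

One plate should separate these. I'll compare old and fresh NAC at 1 and 5 mM, either overnight only or continued through the challenge, alongside untreated, peroxide-only and NAC-only wells. The 400 µM dose can stay, as half viability leaves room for rescue. I'll match cell density and wash before resazurin, which thiols can reduce.

If only fresh NAC works, it was the stock. Protection only during co-treatment would suggest scavenging, which is adequate for an assay control. If nothing protects, I'll use catalase during the challenge instead.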